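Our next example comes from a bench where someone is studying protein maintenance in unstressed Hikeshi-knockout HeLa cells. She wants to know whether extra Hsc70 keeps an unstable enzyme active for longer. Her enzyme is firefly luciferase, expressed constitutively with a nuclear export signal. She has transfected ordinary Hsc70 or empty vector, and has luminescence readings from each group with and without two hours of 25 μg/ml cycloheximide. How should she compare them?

You will remember that ordinary Hsc70 can mislead us in these knockouts when its intended target is nuclear, as HSF1 is. The chaperone stays largely outside, and reporter light can rise, perhaps because luciferase gets protected. Here, though, the export signal puts the intended target in the cytoplasm, where the chaperone already is, and protection of that enzyme is exactly her question. Her construct is appropriate. She divides treated by untreated luminescence for each group and compares the ratios across replicates. A higher ratio with Hsc70 means that more activity was preserved.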